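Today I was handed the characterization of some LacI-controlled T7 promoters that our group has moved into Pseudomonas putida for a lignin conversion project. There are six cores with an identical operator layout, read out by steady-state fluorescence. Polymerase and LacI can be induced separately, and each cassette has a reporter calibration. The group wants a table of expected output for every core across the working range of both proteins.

The low entries worry me most. In E. coli, repressed T7 promoters level off above background, with a leak proportional to polymerase level T divided by the core's activation constant K_A. A shared floor would make my strong cores look too tight. I will try:

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx, with x = T/K_A and R the LacI level.

I need polymerase-free readings of all six first, to catch host transcription. A polymerase titration on one unrepressed core then supplies background β, maximum α, K_A and a freely fitted m. Next I titrate LacI at strong drive until output flattens while LacI still climbs. That yields K_R, n and δ = (floor − β)/x. The other five cores need only a K_A each, from unrepressed readings below saturation.

I cannot assume this empirical term holds in Pseudomonas. Before filling in the table, I will fully repress a very different core and try another polymerase level, checking that floor minus β stays proportional to x.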